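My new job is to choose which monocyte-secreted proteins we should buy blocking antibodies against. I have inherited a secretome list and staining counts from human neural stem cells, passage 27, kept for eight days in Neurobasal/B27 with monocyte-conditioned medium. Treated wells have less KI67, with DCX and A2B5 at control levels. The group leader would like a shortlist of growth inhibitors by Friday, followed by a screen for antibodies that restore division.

Restricting the list to growth inhibitors assumes that the monocytes leave cell fate alone, and these counts cannot tell me that. In Neurobasal/B27, division can slow while a differentiation response stays hidden. At passage 27, the cells may also have lost their glial response. I could end up excluding the very proteins we want.

Before ordering, I need to do the following.

1. I will thaw a vial below passage 10 and split it between KnockOut DMEM/F-12 with 2% B27 and our present medium. This is the essential change. Healthy spheres and stem cell markers would not justify keeping the older culture.
2. I will give each base a known differentiation inducer and compare responsiveness and replicate variability. N2 is a poor substitute for B27 here because its noise would hamper screening.
3. I will make a shared conditioned batch per donor, using one million monocytes per millilitre in serum-free StemPro neural medium for 48 hours, and confirm survival. Conditioning in Neurobasal/B27 costs viability, whereas RPMI with serum would inhibit differentiation downstream.
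4. I will dose at 5%, 12.5% and 25% for eight days, against equal fractions of medium incubated without cells.
5. I will model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment), include donor effects, and inspect the interactions. If I carry the old cells along, I will add conditioning × passage.

If DCX or A2B5 climbs with dose, the shortlist must include differentiation signals, and the screen must score those markers in the responsive medium. If neither moves in young cells across bases with working positive controls, a proliferation screen is reasonable.

Support for this masking is preliminary, limited to one line, and without a known mechanism, so either outcome is possible. Friday's list will be provisional, and I will label the inherited counts with their medium, passage and possible masking.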